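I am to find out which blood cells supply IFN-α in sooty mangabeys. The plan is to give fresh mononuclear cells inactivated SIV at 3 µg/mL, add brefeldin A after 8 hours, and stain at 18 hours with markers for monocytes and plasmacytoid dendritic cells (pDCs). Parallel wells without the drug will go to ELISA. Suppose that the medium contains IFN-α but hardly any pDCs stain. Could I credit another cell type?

My two readouts cover different periods, and the stain ignores the beginning. Whenever evidence drains away during an experiment, a late census overlooks whoever acted first. I remember this from pooled stem cell screens: potent differentiation factors act within a day, but their cells are then outgrown, so a late harvest loses strong hits.

My cells needn't disappear for that to happen. They need only export their cytokine. Whatever pDCs release in the first eight hours would register in the ELISA while leaving nothing inside to stain. I could dismiss the real producers and spend months hunting for others. So no, that result wouldn't identify another source.

The relevant particular is that mangabey IFN-α induction is strong by 2 hours and declines sooner than it does in rhesus macaques. The block has to be in place during that burst. I'll move brefeldin A, at 10 µg/mL, to 2 hours after the virus and keep the 18-hour harvest. Roughly 40% of pDCs should stain, with wide variation among animals. I'll also start isolation as soon as the blood is drawn, because even a few hours' wait is said to blunt these cells.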